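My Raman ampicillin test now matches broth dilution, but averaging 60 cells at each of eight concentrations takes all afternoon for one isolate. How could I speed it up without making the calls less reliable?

I'd cut the number of concentrations first, then the cells at each. An untreated control plus three concentrations at 25 cells each is 100 spectra instead of 480, and you can test that design on the data you already have.

1. Keep the concentrations that decide the call. For susceptible versus resistant, use the breakpoint and one dilution either side. If you need an MIC, incubate all eight but measure the middle one first and keep halving the range, which takes three or four measurements. Confirm the concentrations on both sides of the transition.

2. Find how many cells you need. Draw random sets of 10, 20 and 30 from your existing runs, about a thousand times each, and count how often the call changes. Give most weight to isolates near the breakpoint.

3. Check whether averaging is costing you signal. Amoxicillin can shift susceptible E. coli spectra in opposite directions that partly cancel, and ampicillin may too. Subtract the isolate's same-day control mean from each spectrum and run PCA. If treated cells flank the controls, classify each with a radial-kernel support vector machine and take a majority vote. Try about a dozen cells per condition, comparing against averaging on held-out days and isolates.

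4. Stop early when the result is clear. Measure in tens, from a minimum of about 20 across several fields, and continue to 60 only near the threshold. Fix the stopping rule beforehand and include it in the resampling, since repeated looks add errors.

5. Shorten each measurement. Try half the exposure, because variation between cells often outweighs spectral noise. If finding cells takes longer than measuring them, concentrate the sample and queue positions on a motorised stage.

If you keep averaging, the best alternative is to measure many cells at once. Five to ten spectra from a dense, washed, dried spot could replace 60 single cells. That may be the biggest saving, but it needs a rechecked threshold and hides opposing responses and resistant subpopulations, so stay with single cells if those matter.

Whichever you choose, stop all exposures together, for example by fixation once you've checked it preserves your signal. Otherwise the last tube gets hours more ampicillin than the first.

Finally, lock the protocol and compare it with broth dilution on fresh isolates, watching especially for resistant ones called susceptible. Keep the full method for borderline results.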